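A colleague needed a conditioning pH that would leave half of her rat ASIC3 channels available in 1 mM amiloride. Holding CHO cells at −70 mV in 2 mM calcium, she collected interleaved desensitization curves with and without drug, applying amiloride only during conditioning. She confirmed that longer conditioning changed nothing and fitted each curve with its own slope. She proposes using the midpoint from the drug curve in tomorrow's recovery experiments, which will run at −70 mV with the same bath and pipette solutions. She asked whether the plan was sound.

Her plan is sound, and she should use the fitted midpoint.

Carrying an amiloride curve into another experiment causes trouble when the membrane voltage changes. Amiloride is positively charged, and at positive voltage its pore block weakens and its shift of ASIC3 steady-state desensitization nearly disappears. A curve from negative voltage would then greatly overstate the protection. Here, both the calibration and the recovery experiments are at −70 mV, so whatever the pore contributes is already in her measurement. She is making no claim about the binding site, so extra voltages or mutants would not change her choice.

She can take pH50 directly from her fit of normalized current to 1/[1 + 10^(n(pH50 − pH))]. Leaving n free allowed for the drug flattening the curve, and her check of longer conditioning covered its slowing of equilibration. Calcium, which strongly affects the shift, also stays the same. She should adjust the amiloride conditioning solution to that pH and record as planned, with her usual concurrent controls for variation between batches.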